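Fluorescent parasite assays are designed to count the survivors of drug treatment inside host cells. Some flavonols spoil the count by contributing light of their own, probably after being retained by those cells. Potency is underestimated, and at affected doses the experimenter must turn to microscopy.

In frozen leaves, fluorescence is used to gauge energy passing from photosystem II to photosystem I. But the first emits into the second's detection band, exaggerating the transfer. In each case, one reading has two contributors and is interpreted as though it had one.

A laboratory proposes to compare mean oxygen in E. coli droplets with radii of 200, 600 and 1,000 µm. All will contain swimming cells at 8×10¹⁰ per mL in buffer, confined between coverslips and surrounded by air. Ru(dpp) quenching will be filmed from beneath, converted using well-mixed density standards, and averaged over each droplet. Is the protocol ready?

This reading also has two contributors, oxygen and the cells in the light path. The two larger droplets exceed the oxygen penetration length of roughly 300 µm, so their central cells will become anoxic, stop and sink. The deposit corresponds to the flavonol or the intruding photosystem, except that it scatters light away. That loss resembles quenching, so the larger droplets will seem better aerated than they are.

Whereas the leaf's overlap can be estimated from its spectrum, this bias has no established correction, and well-mixed standards do not recreate the deposit. As with the parasites, the affected readings must be set aside. Amend the protocol to locate any dense core by bright-field in every frame, with a close look to establish that its cells are immotile. Enter its area in the mean as an inferred zero, and convert intensity only in the motile shell. Convert a whole droplet only in frames that show no core.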